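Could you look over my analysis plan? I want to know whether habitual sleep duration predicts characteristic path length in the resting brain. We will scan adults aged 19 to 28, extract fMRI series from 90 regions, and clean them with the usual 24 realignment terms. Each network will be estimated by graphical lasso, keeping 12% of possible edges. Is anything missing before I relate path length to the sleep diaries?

Regress the global signal, the mean of your 90 series, out of every region before fitting. In data like yours, graphical lasso leaves global metrics correlated with head motion at roughly 5–25% density, so restlessness in short sleepers could pass for a sleep effect. Prior regression weakens those correlations, whereas adding the signal as another node leaves them unchanged. Fit with and without regression, and correlate path length with mean framewise displacement each time. Because a network less tied to motion need not be more accurate, publish the sleep result both ways.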